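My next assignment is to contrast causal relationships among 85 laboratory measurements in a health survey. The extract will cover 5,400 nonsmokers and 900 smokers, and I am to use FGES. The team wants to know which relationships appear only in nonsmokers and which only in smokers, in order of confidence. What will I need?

I need two scores. My instinct is to use 900 people per group, but that doesn't raise AUROC for the bigger group's edges. For nonsmoker-only edges, I'll bootstrap both groups at full size and take nonsmoker frequency minus smoker frequency. For smoker-only edges, I'll reverse the subtraction, using repeated draws of 900 nonsmokers without replacement. Matching helps that direction when biomedical differences are artificially inserted, though I can't assume real smoking differences behave alike. I'll try both schemes on survey-like simulations and keep this pairing if each wins its direction.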